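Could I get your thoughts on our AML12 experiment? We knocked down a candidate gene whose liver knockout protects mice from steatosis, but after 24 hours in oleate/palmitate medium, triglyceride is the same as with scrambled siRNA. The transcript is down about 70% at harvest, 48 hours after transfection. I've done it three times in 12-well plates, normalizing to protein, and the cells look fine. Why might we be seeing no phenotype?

My best bet is that the fatty acid load bypasses whatever the gene does in vivo. Many liver knockouts protect by reducing de novo lipogenesis, whereas cells given plenty of oleate and palmitate mostly esterify what you supply. A high dose can also swamp a modest effect on uptake or oxidation. Try BSA alone and 100, 200 and 400 µM total fatty acid, at 2:1 oleate to palmitate, for 6 and 24 hours. Add a lipogenic arm without fatty acids, using 25 mM glucose and 100 nM insulin, with or without 1 µM T0901317, for 48 hours. Standard AML12 medium is already rich in insulin, so remove the ITS and dexamethasone overnight beforehand.

The next possibility is that too much protein remains. Your loading starts only 24 hours after transfection, when a stable protein may barely have fallen, and 30% of an enzyme can be plenty. Blot at 48, 72 and 96 hours, and start loading once it is depleted, ideally with two independent siRNAs. Compare baseline expression with mouse liver too, since AML12 cells may have little to lose.

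Finally, the protection may depend on something these cells do not reproduce. Hepatocyte lines generally secrete VLDL and oxidize fat less well than liver, and they lack signals to and from other tissues. If the knockout mice were leaner or more insulin sensitive, move this explanation up the list.

I would do the blot first, then run the loading comparison with combined DGAT1 and DGAT2 inhibitors as a positive control. If those fail to lower triglyceride, check the assay's linear range and free glycerol background. An effect of knockdown only in the lipogenic arm points to synthesis, while one only at low doses suggests overloading. If protein persists, switch to a CRISPR knockout pool. If it is gone and nothing changes, compare primary hepatocytes from chow-fed knockout and control mice, which directly tests whether the protection is cell autonomous.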